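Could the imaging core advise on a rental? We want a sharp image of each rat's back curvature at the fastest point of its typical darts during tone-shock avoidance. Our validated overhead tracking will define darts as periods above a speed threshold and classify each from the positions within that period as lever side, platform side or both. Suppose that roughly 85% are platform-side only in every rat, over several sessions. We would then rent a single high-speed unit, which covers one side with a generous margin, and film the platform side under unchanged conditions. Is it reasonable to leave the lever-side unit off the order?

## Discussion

What matters is whether a platform-side label reliably tells us where the fastest moment occurs. A speed threshold trims off the slow beginning and end of a movement, so a rat could leave the lever, accelerate across the middle and exceed the threshold only on the platform side. That dart would be labeled platform-side only even though the journey began elsewhere. If you wanted launch posture or the whole trajectory, the 85% could mislead you.

You want the fastest point, though, and that necessarily falls within the period above threshold. If every position in that period is on the platform side, the peak is there too. The trimmed portions are slower by definition, so losing them costs you nothing. Some darts labeled as both will probably peak on the platform side as well, making 85% a slightly conservative estimate of coverage.

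Could the tracker be inventing platform darts or missing lever darts? Position jumps near the platform or occlusion by the lever could do so, but your tracking is validated, which makes either unlikely to explain so large an imbalance. Seeing the same proportion in every rat over several sessions also rules out one prolific animal or one odd day driving the result. With conditions unchanged, I would expect the pattern to persist, and the generous margin should keep the whole back in frame when a peak falls near the boundary.

A second unit would mainly capture the minority of darts peaking on the lever side. Those might differ in posture, but you are asking about each rat's typical darts, which the platform view should supply. I am confident that it is reasonable to leave the lever-side unit off the order and film the platform side with one.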